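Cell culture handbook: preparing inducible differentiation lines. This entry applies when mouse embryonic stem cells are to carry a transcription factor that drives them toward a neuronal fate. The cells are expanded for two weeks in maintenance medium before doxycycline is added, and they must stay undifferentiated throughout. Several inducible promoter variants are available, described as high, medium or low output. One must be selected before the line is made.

1. Disregard output labels when judging tightness. Weakening can damage repression: yeast GALL is about fiftyfold weaker than GAL1 yet leakier in raffinose, probably because it loses a paired Gal4 site needed for Gal80 repression. Mammalian variants need their own measurements.
2. Integrate one stable fluorescent reporter copy per variant, because degrons hide leak.
3. Measure in the actual maintenance medium, because repression can depend on medium. Subtract reporter-free background and divide by one shared, corrected, fully induced reference.
4. Choose the tightest adequate variant, then check for premature differentiation, since fluorescence misses rare events.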